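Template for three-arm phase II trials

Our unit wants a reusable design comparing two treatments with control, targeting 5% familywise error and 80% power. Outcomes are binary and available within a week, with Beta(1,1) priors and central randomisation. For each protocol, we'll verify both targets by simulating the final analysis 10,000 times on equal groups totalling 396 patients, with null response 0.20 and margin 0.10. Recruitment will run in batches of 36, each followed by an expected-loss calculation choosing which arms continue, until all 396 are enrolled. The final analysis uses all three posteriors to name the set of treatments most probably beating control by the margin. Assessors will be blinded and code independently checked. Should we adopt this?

A simulated error rate describes whichever procedure the code actually runs. Here that is a single analysis of three groups of 132. The real trial has eleven batches and up to ten opportunities to change which arms continue, so we need to ask whether those procedures behave alike.

Suppose neither treatment works. An arm that starts luckily is retained, while an unlucky one is dropped with its poor estimate frozen. If control can be dropped, a chance low control rate could flatter both treatments for the rest of the trial. Even with control protected, the remaining patients are redistributed, changing the final comparisons. Dropping arms may also reduce false positives, so we cannot assume the direction of the net effect. Now suppose one treatment works. With only about twelve patients per arm at the first look, it could be discarded by chance, a loss of power the proposed simulation can never show.

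Bayesian updating does not rescue the verification. The posteriors remain valid under the model, but familywise error and power depend on the sampling rules. Independent checking could confirm that the code is correct while it still describes a different trial.

Other concerns look smaller. Outcomes arrive quickly enough for batch decisions, and Beta(1,1) priors contribute little at the final sample sizes of retained arms. Ten thousand runs estimate a 5% error rate to within roughly 0.4 percentage points. The margin does matter for defining an error, though: if the claim is superiority by 0.10, a treatment at 0.30 against control at 0.20 is the difficult null case.

I would adopt the template only after one change: calibrate it by simulating the entire adaptive trial, including every expected-loss decision, under equal-response, margin-boundary and one-effective-treatment scenarios. I am confident the present check cannot establish either target, although the design itself may prove adequate.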